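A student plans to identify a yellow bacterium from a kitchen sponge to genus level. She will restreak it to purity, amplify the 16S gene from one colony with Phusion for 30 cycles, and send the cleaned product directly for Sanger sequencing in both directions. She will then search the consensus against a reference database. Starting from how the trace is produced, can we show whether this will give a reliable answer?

Begin with the molecules in the tube and follow them to the base calls.

1. PCR yields correct copies, copies with wrong bases, and chimeras, which join parts of different templates. Chimeras matter when a mixed community is sequenced molecule by molecule, because each hybrid can be counted as another organism. In that setting, a high-fidelity enzyme can make many of them, so its chimera rate needs measuring.

2. Here the template comes from one purified colony. Joining the front of one 16S copy to the back of an identical copy returns the original sequence. No second organism is available to contribute a foreign segment.

3. A genome can carry several slightly different 16S copies. Exchanges among them only reshuffle the isolate's own variants, which does not move it to another genus.

4. Direct Sanger sequencing reads the whole pool together. At any position, the signal for a base roughly follows the fraction of molecules carrying it. Reshuffling segments leaves those fractions essentially unchanged.

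5. Wrong bases are scattered along the gene. With an error rate e per base per doubling and d doublings, the fraction wrong at one position is on the order of e × d. Even a pessimistic e of 0.0001 with d of 30 gives only 0.3%, far too little to change the dominant peak.

The consensus therefore represents the isolate's own gene, and comparing polymerases on a mock community would add nothing to this identification. She should amplify with Phusion as planned, confirm a single band of the expected size, and sequence both strands. She should then trim the poor ends, assemble the reads and assign the genus from the closest well-characterised reference strains.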